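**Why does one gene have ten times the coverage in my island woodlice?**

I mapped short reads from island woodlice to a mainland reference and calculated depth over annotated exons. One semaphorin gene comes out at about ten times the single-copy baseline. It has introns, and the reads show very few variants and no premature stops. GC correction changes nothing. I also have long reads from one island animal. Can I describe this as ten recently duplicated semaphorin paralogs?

**Best answer**

Depth like this arises when reads from many similar loci pile onto one reference position. It tells you how often a sequence occurs, but exon windows hide how far the repeated sequence extends. A large integrated DNA virus carrying an intact, intron-containing semaphorin would give the same signal if present ten times.

Assemble your long reads, find the semaphorin loci, and align their surroundings. If they share neighboring genes, build a consensus and keep extending it until the loci give way to different host flanks. Be prepared for hundreds of kilobases. Run protein profile searches for viral polymerase, capsid and envelope genes, which nucleotide searches can easily miss.

Now compare counts. Element copy number is the nonoverlapping assembly length matching the consensus divided by the consensus length, and it should be near half the number of element-host junctions. If you find about ten viral elements and each contains the gene, report virus-borne copies and exclude them from host duplications. Check the mainland reference too.

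This is only a possibility in woodlice. Copies in ordinary host sequence can be assessed as paralogs in the usual way.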